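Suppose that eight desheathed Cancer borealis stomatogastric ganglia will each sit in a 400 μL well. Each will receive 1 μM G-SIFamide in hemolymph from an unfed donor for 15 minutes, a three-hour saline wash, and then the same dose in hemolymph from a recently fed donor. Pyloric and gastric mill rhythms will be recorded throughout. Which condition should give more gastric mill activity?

One condition meets fresh tissue, while the other meets tissue that has already been stimulated. Responses often weaken with exposure, probably through adaptation. In infected cell cultures, for example, a drug that stops compartments from acidifying can cut virus yield when newly added, yet leave it normal when present all along, possibly because the cells compensate.

Here the fed hemolymph always arrives second. Expect it to give much less gastric mill activity, inviting the false conclusion that feeding inhibits the circuit.

For unknown reasons, one exposure to this peptide in hemolymph suppresses later gastric mill activation, and even six hours of washing cannot be relied on to restore it. The peptide still speeds the pyloric rhythm, so the ganglion appears to have recovered. Randomize each ganglion to one donor state, apply the peptide in hemolymph once, and compare between ganglia. Identify the rhythm by inferior cardiac neuron bursts lasting at least a second, without requiring the lateral and dorsal gastric neurons to alternate.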